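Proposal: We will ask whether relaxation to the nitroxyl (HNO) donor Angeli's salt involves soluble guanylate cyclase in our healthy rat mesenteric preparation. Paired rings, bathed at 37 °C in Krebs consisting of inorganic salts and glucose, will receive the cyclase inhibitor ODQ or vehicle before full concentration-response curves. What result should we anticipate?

Review: A reactive messenger must cross the bath here, and such molecules can change on the way and so evade a selective blocker. In chelator-free Krebs like this, the scavenger cysteine can fail to inhibit Angeli's salt, probably because copper converts HNO to nitric oxide. A cysteine test of the messenger's identity would therefore need EDTA.

Your question, though, concerns the enzyme downstream. ODQ reduces responses to both species, so any conversion leaves the answer unchanged.

Proceed with the buffer as written. Expect ODQ to inhibit relaxation, moving the curve rightward, lowering its maximum or both, and report this as evidence that the response involves guanylate cyclase.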